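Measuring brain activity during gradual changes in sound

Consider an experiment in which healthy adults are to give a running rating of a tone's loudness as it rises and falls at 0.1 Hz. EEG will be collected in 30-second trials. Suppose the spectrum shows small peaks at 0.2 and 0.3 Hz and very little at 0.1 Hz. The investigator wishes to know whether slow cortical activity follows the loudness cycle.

A quick sum of these peaks could be reported as slow tracking when no reliable slow response is present. Continuous rating adds weak phase locking at the harmonics and leaves the fundamental largely unchanged. Once transients are removed, such a tone yields no consistent fundamental, whether it is rated or not.

The experiment should therefore include identical unrated trials, with transients removed from both sets. From each trial x, form m with a 0.5-second moving mean. Form g by passing m through a 2-second median filter and then a Gaussian of 1-second full width at half maximum. Analyze x − m + g. Rating-related harmonics survive this step, so filtering cannot replace the unrated control.

A serviceable score uses only the fundamental. At Cz and surrounding electrodes, average log power across trials, and subtract from the 0.1 Hz value the mean of the values 1/30 Hz to either side. Test this against zero across participants. Describe harmonics that require rating as a separate finding, and read a fundamental at chance as showing no reliable slow response.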